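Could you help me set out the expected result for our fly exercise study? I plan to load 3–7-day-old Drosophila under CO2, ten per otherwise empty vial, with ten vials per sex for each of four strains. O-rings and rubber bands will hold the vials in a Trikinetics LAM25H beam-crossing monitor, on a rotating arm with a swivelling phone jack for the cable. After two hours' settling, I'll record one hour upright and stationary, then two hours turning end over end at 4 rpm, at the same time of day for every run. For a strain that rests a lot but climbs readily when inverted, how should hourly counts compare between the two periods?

Hourly counts should be clearly higher during rotation than during the stationary hour, probably severalfold for a strain like this, although the exact ratio will depend on strain and sex.

Flies tend to climb against gravity. In an upright, still vial, a restful strain will settle and only occasionally pass through the beams, giving a low baseline. At 4 rpm, each turn takes 15 seconds, so the top and bottom swap every 7.5 seconds. Flies that climb readily will keep reorienting and walking towards the new top, repeatedly crossing the monitored plane.

You might wonder whether the extra counts would just be flies tumbling through the beams. That would require them to lose their footing often, but this rotation is gentle, and healthy young flies grip vial walls easily, even upside down. With a rough radius of 10 to 20 cm, the centrifugal acceleration is well under 1% of gravity. Occasional falls will add a few counts, but walking should dominate. Two hours is also enough for flies to be moving normally after brief CO2 anaesthesia.

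Compare each vial's stationary count with its average per hour of rotation, keeping strains and sexes separate and treating the vial as the replicate. The second hour of rotation may be somewhat lower than the first as the flies tire or habituate, but I would expect both to stay above baseline.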